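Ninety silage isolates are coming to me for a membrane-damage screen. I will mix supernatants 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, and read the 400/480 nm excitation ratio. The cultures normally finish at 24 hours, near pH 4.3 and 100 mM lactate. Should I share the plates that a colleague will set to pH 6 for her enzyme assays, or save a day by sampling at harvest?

Either way, half of each well will be unpurified sample. A readout can be crippled by whatever an earlier step leaves behind, while clean controls look perfect. I remember that stained tissue yields far fewer peptides when its proteins are processed in the crude lysate, probably owing to leftover eosin.

My earlier step is fermentation, which leaves acid and lactate. Straight from harvest, such broth can dim pHluorin2 and take away both excitation peaks, even against 200 mM MES. The reason hasn't been established. I could lose good isolates as well as chase inactive ones.

I will share her plates, since pH 5.5–6.5 is adequate for a first pass. Every well, negatives included, gets a third reading at 440 nm, which must fall below the average of the other two before I believe the ratio. Failures get their pH checked and are rerun. I will confirm hits with fresh supernatant taken to exactly pH 6.2 with NaOH.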